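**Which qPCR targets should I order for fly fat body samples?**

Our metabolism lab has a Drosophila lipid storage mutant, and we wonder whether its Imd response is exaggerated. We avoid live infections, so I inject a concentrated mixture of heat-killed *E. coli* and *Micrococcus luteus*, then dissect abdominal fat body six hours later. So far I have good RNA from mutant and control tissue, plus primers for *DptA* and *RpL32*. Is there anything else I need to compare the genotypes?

**Best answer**

Order *Attacin D* (*AttD*), *Defensin* and a few other antimicrobial peptide targets, and validate them with your mixture before choosing one.

Strong induction does not guarantee sensitivity to excess induction. Six hours into a heavy *Providencia rettgeri* infection, Diptericins can miss the loss of a negative regulator altogether, while *AttD* exposes it. They may already be at their maximum, though that is unproven.

However, you cannot simply swap in *AttD*. It depends on Imd alone with *P. rettgeri*, but on both Imd and Toll with your mixture. Shared input can hide loss of a regulator such as Pickle, which represses transcription driven by Relish alone.

Here is how I would proceed.

1. Give your challenge to wild type, an Imd-deficient mutant (*Relish* or *imd*) and a Toll-deficient mutant (*spätzle*). Collect fat body at six hours, including unchallenged tissue from every genotype.
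2. Prefer transcripts that lose induction without Imd and retain it without Toll. If none qualifies, consider another stimulus and repeat the test.
3. Check that your preferred transcript rises above challenged wild type in a known derepressed genotype, such as *pirk*. Otherwise, switch transcripts or dilute the mixture to look for a ceiling. Passing does not replace step 2, because Pirk acts near the receptor and its loss can show even on shared targets.
4. Measure your mutant. Calculate ΔCt = Ct(target) − Ct(*RpL32*), then ΔΔCt = sample ΔCt − mean challenged wild-type ΔCt. Plot 2^(−ΔΔCt) for independent biological replicates. Do not require *DptA* to agree.
5. Confirm any increase by rescue or over a deficiency, since genetic background can change a single peptide gene's response.

This advice rests on few regulators and challenges, and labs have had mixed results. Let those controls decide whether it holds in your dissected tissue.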